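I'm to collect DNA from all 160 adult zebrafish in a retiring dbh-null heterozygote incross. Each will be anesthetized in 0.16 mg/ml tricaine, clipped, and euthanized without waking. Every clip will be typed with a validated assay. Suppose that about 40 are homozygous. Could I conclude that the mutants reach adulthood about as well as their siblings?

A treatment comes before my count, and that can distort a ratio if it removes one class from the tally. The candidate here is real: adult dbh homozygotes often die after 0.16 mg/ml tricaine, for unknown reasons, which is why untyped fish meant to recover should get 0.08 mg/ml.

To bias my answer, however, a death would have to keep a fish from being counted. Every fish alive that morning supplies a clip, none is meant to wake, and dying cannot change its genotype. Forty is the expected quarter of 160, so that result would support roughly normal survival to adulthood under our rearing conditions. I'll go ahead at the usual dose.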